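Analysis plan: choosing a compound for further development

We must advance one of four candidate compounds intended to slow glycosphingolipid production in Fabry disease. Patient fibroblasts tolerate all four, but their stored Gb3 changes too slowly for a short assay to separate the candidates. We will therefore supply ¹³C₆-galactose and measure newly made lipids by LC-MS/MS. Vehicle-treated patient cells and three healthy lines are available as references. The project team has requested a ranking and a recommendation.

Conditions required for ranking. Inhibition can be graded only if vehicle wells label strongly. All ranking data will therefore come from DMEM with 25 mM glucose. Reducing competition from unlabeled sugar sounds helpful, but low-glucose and glucose-free formulations both reportedly yield much poorer labeling, possibly because fibroblasts need glucose to sustain synthesis. A weak baseline could push moderate and strong inhibitors alike below quantification.

Sample generation. We will plate about 100,000 cells per well in 12-well plates. On the following day, unstarved cells will receive fresh high-glucose growth medium, 2.5 mM tracer, and compound or vehicle. At 8, 22 and 36 hours, lysate containing 30–50 µg of protein will be extracted with internal standards.

Quantification. Each labeled hexose adds 6.02 to a singly charged precursor's m/z. We will acquire unlabeled and M+6 hexosylceramide, extend the series to M+12 for lactosylceramide (LacCer) and GM3, and extend it to M+18 for Gb3. Epimerization carries label into UDP-glucose, so M+12 should account for upwards of two thirds of labeled LacCer and GM3. A ranking based on M+6 would rest on a minor product.

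Acceptance. Vehicle wells must show increasing label over time and M+12 dominance in LacCer and GM3. Any failure will be investigated before compounds are scored.

Decision. We will define S as summed labeled LacCer, GM3 and Gb3 per milligram of protein, since LacCer feeds the other two. Suppression equals 1 − S(compound)/S(vehicle) within the same line and harvest. The candidate with the greatest consistent suppression will be recommended, with time-matched healthy lines showing normal variation. A one- to two-hour ³H-sphingosine pulse will provide independent confirmation.

Uncertainty. Scores describe relative incorporation because precursor enrichment is unmeasured. The medium choice rests on limited, qualitative evidence and is not a proven optimum. Any proposal to lower glucose will first require a 24-hour pilot at 0, 5 and 25 mM with constant tracer, assessing both S and labeled fraction without prediluting the restricted samples.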